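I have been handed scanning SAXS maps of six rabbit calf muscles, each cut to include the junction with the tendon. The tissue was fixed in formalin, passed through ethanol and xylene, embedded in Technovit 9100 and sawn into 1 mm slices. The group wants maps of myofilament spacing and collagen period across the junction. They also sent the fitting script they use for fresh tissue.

The resin decides what I should look for. My instinct says tough tendon will keep its peaks and delicate muscle will lose them, but Technovit 9100 can do the reverse. Collagen peaks can vanish completely, while the muscle (1,0) and (1,1) peaks persist, broadened, at about 1.4 times their native q. The fresh-tissue windows would miss them.

I will divide the native positions by 0.7, giving starts near 0.25 and 0.43 nm⁻¹, and refine these on summed equatorial sectors. Each pixel then gets two Gaussians plus background, with loose position and width bounds. The positions should have a ratio near √3, with scattering perpendicular to the fibres. I will report d = 2π/q as altered by processing.

Before fitting collagen, I need to see peaks at q = 2πn/D, with D around 64–67 nm, in summed meridional profiles. If there are none, I cannot map the period, although the collagen may well be there. I would then request tissue kept in formalin alone.

The evidence is thin and bovine, so I will ask for an unprocessed rabbit piece to check the shift.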